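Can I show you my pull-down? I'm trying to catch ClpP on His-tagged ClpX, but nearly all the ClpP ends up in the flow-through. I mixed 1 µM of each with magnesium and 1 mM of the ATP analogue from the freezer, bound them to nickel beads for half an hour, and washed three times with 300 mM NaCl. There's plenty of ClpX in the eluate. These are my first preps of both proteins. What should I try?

My first bet is the nucleotide, because ClpX needs to stay in its ATP-bound state to hold ClpP. Check which analogue you used. ATPγS is the usual choice, AMP-PNP is less dependable, and old stocks can contain a lot of ADP. Repeat with fresh 2 mM ATPγS and 5 mM MgCl₂, keeping both in every wash.

Next come concentration and salt. If 1 µM means monomers, you have only about 170 nM ClpX hexamer and 70 nM ClpP 14-mer. Try 0.5 to 1 µM of each oligomer in 25 mM HEPES pH 7.5, 100 mM KCl, 10% glycerol and 10 mM imidazole. Preincubate for five minutes at room temperature and wash quickly in the same buffer. Your washes can't explain ClpP in the flow-through, but salt carried in with the stocks could contribute.

Run ATPγS, ATP with a regenerating system, and no nucleotide side by side, plus ClpP alone on beads for background.

If neither nucleotide works, test the preps by GFP-ssrA degradation with ATP. Good degradation means they interact, so try capturing through a C-terminal tag on ClpP with untagged ClpX. If there is none, check ClpX ATPase and ClpP peptidase activities separately. Look at your ClpP construct too, since an N-terminal tag or leftover residues can interfere with docking.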